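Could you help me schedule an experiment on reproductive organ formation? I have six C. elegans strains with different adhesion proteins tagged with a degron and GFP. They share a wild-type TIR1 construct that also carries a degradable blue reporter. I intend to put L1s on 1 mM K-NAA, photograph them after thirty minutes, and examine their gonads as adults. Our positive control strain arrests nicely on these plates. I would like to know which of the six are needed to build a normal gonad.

Build the schedule around testing all six strains on both IAA and K-NAA, separately. One target can respond very differently to the two, to the point of arresting on one and reaching adulthood on the other. Neither is dependably more potent, and your photographs cannot predict the stronger phenotype. Your positive control shows that the plates are active, but says nothing about the best auxin for another protein.

1. Prepare 4 mM IAA plates from a 400 mM stock in ethanol, 1% ethanol controls, 4 mM K-NAA plates, and plain controls. Some IAA phenotypes are missed at 1 mM, although the equivalent is not established for K-NAA. You may screen with K-NAA first, as long as every mild or negative result is retested with IAA.

2. Include the TIR1-only parent in all four conditions to expose any harm from the chemicals themselves.

3. Start at least 100 synchronized L1s per condition. Record stage and percent arrest every day through day four, so that delay is not mistaken for arrest, and examine the gonads of adults.

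4. Move your imaging to two hours or later, and cover several tissues on each auxin. Constructs with a degradable reporter can need much longer than thirty minutes to clear a target.

5. Count reproducible gonad defects on either auxin as a hit when controls are healthy. Reproducible arrest shows a developmental requirement, though it may prevent you from judging the gonad. A normal result on the other auxin cancels neither finding.

6. Reserve "no requirement detected" for strains that develop normally with verified depletion on both. If GFP persists or is too faint to assess, a negative is inconclusive. Check important negatives with null alleles, since protein you cannot see may still function.

Few proteins have been compared this way, so I cannot say how many of yours will differ. Your paired plates will tell you.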